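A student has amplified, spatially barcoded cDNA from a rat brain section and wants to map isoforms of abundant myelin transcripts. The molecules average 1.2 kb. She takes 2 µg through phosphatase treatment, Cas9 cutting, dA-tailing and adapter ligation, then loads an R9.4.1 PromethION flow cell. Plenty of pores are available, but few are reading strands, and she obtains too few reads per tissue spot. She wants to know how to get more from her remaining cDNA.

**1. What is probably keeping the pores from reading?**

They are probably occupied by adapter, which the pore-state display can confirm. Her input holds about 3 × 2 µg ÷ 1.2 kb = 5 pmol of ends, whose 3′ hydroxyls are untouched by phosphatase. These are thought to ligate to the adapter strand lacking the motor, carrying unproductive adapters through every wash.

**2. Which change matters most?**

She should terminate those ends before the phosphatase step. The reaction contains 2 µg cDNA, 0.1 mM ddGTP, 0.25 mM CoCl₂ and 20 U terminal transferase in 50 µL transferase buffer. Two hours at 37 °C are followed by 20 minutes at 75 °C and bead purification. The added nucleotide offers no 3′ hydroxyl, while later Cas9 cuts remain ligatable.

**3. What else helps, and how can she judge success?**

Destroying bound Cas9 with thermolabile protease, inactivated before tailing, uncovers shielded ends and improves yield around fourfold. Gains are uncertain for her design, so she should look for minimal adapter occupancy early on and reads extending both ways from the cuts.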